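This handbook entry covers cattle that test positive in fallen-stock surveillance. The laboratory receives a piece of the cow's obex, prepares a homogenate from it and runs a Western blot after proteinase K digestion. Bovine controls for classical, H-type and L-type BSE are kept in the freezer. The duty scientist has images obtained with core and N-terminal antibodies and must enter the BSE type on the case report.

Read the type from the blot in the usual way. Band size can mislead in rodent bioassays, where the recipient helps determine the fragment and transmission must be compared across lines. This homogenate comes straight from the affected cow, so that source of variation is absent.

1. Confirm that all three controls show their expected patterns on the same gel, because apparent size varies between runs.
2. Compare the unglycosylated band with the classical control. H-type runs higher, while L-type runs slightly lower.
3. Examine the N-terminal antibody image. H-type retains strong binding, whereas the other two lose most of that epitope during digestion.
4. Measure the glycoforms on an unsaturated exposure, because the L-type size shift is easy to miss. Classical BSE is mainly diglycosylated, while L-type has much more similar amounts of the diglycosylated and monoglycosylated forms.
5. Enter the type when these features agree. Repeat weak or conflicting blots and refer any that remain unclear, since poorly preserved tissue can be hard to read.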